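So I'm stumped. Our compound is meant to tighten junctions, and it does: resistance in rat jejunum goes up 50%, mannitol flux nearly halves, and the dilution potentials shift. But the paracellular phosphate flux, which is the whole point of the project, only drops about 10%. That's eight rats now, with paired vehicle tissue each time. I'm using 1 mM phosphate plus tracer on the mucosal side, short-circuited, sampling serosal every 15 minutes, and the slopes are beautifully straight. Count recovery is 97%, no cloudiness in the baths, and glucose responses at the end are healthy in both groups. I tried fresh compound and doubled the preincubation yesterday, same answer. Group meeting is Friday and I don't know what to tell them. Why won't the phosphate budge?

Most likely, much of the phosphate flux you're measuring isn't paracellular. At 1 mM, rat jejunum has substantial sodium-dependent transport through NaPi-IIb. The carrier is nearly saturated, but that only caps its flux, and diffusion may still be smaller. Neither short-circuiting nor straight slopes rule it out. If only a fifth of the total were paracellular, halving that part would give exactly your 10% drop. Your controls look sound, so I'd stop changing the compound treatment.

There are two explanations worth testing:

1. Transcellular transport is hiding the effect. Repeat vehicle versus compound with the carrier suppressed, by replacing sodium with NMDG on both sides or using a validated NaPi-IIb inhibitor. If I'm right, baseline flux will fall and the percentage inhibition will grow. Restore sodium before your final glucose check.

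2. The compound tightens a route that phosphate doesn't depend on much. Resistance mostly reflects sodium and chloride movement, and mannitol is uncharged, so neither guarantees an effect on phosphate. Calculate absolute sodium and chloride permeabilities from your existing dilution potentials and conductances. If sodium permeability fell while chloride barely changed, this explanation gains ground.

The quickest discriminating experiment is serosal-to-mucosal tracer flux, with 1 mM phosphate on both sides, because that direction is largely passive. Run the forward direction on adjacent tissue, with mannitol in both. Passive fluxes should match under short circuit, so any forward excess estimates active transport. If reverse flux falls about as much as mannitol, the compound works on passive phosphate movement. If it still falls only 10%, the selectivity problem is probably real.

If the result is ambiguous, measure phosphate dilution potentials, or raise mucosal phosphate to about 70 mM so that diffusion swamps the carrier. The concentration needed in rat is uncertain, so reverse the gradient and check that the fluxes match. Match osmolarity, use pH 6 on both sides, and lower calcium on the phosphate side to prevent precipitation.

Before Friday, plot phosphate flux against mannitol flux for all your tissues. A positive slope with a large intercept supports a transcellular component. Then tell the group that the compound reproducibly tightens the barrier, total phosphate flux falls 10%, and the next experiment isolates the paracellular share.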